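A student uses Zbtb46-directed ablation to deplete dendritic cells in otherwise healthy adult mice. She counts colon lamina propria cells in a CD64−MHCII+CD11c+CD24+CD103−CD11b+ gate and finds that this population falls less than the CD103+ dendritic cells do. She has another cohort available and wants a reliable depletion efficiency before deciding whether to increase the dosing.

**Why might depletion look incomplete?**
Normally about 30% of this colonic gate is CD14+, a mixture of dendritic cells (DCs) and atypical macrophages lacking CD64, F4/80, CD88 and CX3CR1. The macrophages largely survive ablation.

**Would excluding CD14+ cells fix the estimate?**
No. That also discards real CD14+CD26+ DCs, leaving their depletion unmeasured.

**What should she calculate?**
She should stain CD14 and CD26 together and omit CD14+CD26− macrophages. For each mouse, DC number equals the parent count multiplied by the combined CD14−CD26+ and CD14+CD26+ fractions. Efficiency is 1 − (treated mean ÷ control mean).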